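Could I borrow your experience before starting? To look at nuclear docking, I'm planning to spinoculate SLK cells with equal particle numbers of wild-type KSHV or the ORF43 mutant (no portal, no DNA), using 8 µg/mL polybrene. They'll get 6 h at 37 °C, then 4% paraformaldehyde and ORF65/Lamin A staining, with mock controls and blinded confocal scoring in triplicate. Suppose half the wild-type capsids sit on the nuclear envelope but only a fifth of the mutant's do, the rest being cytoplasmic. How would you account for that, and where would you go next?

A single time point could confuse slow arrival with poor docking. However, spinoculation roughly synchronises attachment, and herpesvirus capsids generally reach the nucleus within an hour or two. Microtubule transport, at roughly a micrometre per second during runs, covers the distance in minutes. The mutant would need a severalfold delay to remain mostly in transit at 6 h, so timing alone is unlikely to explain the gap.

Outright trapping in endosomes is a separate possibility, since ORF65 staining does not establish cytosolic release. Explaining the whole difference would require about 60% of otherwise successful particles to be stranded. Portal loss is not expected to disable fusion glycoproteins, although empty particles could differ in envelopment or tegument.

The likeliest account is that mutant capsids dock or remain at the nuclear envelope less efficiently, consistent with a contribution from the portal vertex and its associated pore-binding proteins. Because the mutant also lacks DNA, the effect cannot yet be assigned to the portal itself. The most informative next comparison is a terminase mutant, which retains the portal but lacks DNA, together with an ORF43 revertant. Nucleoporin and endosomal co-staining, or electron microscopy, would locate the block, and a short time course would distinguish failed attachment from poor retention.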